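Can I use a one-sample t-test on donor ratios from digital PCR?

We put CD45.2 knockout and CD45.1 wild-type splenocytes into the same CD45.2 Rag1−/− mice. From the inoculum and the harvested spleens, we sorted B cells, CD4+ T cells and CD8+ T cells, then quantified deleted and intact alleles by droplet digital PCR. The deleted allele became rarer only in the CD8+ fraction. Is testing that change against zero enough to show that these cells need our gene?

No, because the expected change without your mutation may be far from zero. With fully wild-type donors in such hosts, the CD45.1 side can gain a two- to tenfold lead confined to CD8+ cells. Digital PCR will faithfully report that difference in cell numbers, and your unchanged B and CD4+ fractions cannot rule it out. The observation rests on one laboratory's work, so check it in your colony.

Run knockout and wild-type CD45.2 littermate donors in parallel against a single CD45.1 pool, using matched hosts, sex, cell numbers and timing. Your present assay cannot distinguish two wild-type donors, so read both groups with CD45 allele-specific probes or antibodies.

For each sorted fraction from each animal, take the log2 CD45.2/CD45.1 ratio at harvest and subtract its value in the inoculum. Fit those scores with genotype as the predictor and experiment as a block. Report the knockout-minus-control difference and its confidence interval. If a deficit remains, swap the markers and see whether it follows the mutation. Your existing data cannot separate gene from congenic background.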